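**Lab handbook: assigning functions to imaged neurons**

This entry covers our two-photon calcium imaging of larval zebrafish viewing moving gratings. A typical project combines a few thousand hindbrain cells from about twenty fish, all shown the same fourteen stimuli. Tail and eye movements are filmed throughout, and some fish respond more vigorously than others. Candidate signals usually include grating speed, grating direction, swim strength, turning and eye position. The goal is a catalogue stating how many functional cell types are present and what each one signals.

1. **Plan to determine the number of signals separately from their identities.** The top score in the matching below tends to select too few. Correlated signals can share a cluster, differences between fish widen clusters, and the chance correction penalises even genuine additions.
2. **Average by stimulus, and pool fish with similar behaviour.** Split bimodal groups and remove outliers, because mixed pools blur the cell types.
3. **Centre responses and candidates, and scale them to unit length.** Dot products between candidates now equal correlations and warn of likely mergers, such as grating speed with swim strength.
4. **Add mirrored responses if either sign of coding is plausible.** Each signal then usually gives two clusters. Agree beforehand how to handle two-cluster solutions, which may be a product of mirroring.
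5. **Compare the clustering with category-free simulations.** Without real clusters, a winning set cannot define cell types.
6. **Build two partitions.** Obtain U from spherical k-means at odd and even cluster counts. Obtain V for every candidate subset by giving each cell its nearest signed candidate by cosine similarity. Their agreement shows how well that subset accounts for the clusters.
7. **Calculate adjusted mutual information.** Use AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with mutual information MI, its chance expectation E[MI] and entropy H. Average the pools by size, view the entire grid and jackknife it, since a peak may be unstable.
8. **Fix the count from prior evidence or regression.** In regression, keep adding signals while each explains at least another 5% of responses. Take the best AMI subset of that size, so that a merger does not delete a type from the catalogue.
9. **Simulate known signals with our correlations, noise and fish-to-fish variation.** The undercount is poorly characterised for imaging, and this shows how large it could be.
10. **Record the best subset at each size and the signals recurring across pools.** Readers can then see which assignments depend on the count.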